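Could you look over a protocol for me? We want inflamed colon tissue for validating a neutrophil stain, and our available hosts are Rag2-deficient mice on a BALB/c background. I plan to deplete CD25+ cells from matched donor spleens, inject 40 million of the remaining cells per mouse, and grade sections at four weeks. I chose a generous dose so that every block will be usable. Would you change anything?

Test that dose first. In specific pathogen-free C57BL/6 Rag2 knockouts, 20 million such cells cause severe colitis, yet 40 million prevent it. Protection takes a large conventional CD4 pool, B cells and leftover CD25−Foxp3+ cells together, and your inoculum could supply all three. The BALB/c threshold may differ, so split one preparation between matched mice at both doses. Grade colons blind on day 28, or sooner at humane endpoints. Keep 40 million only if it produces definite colitis, at least as severe. If it produces less, make your blocks with 20 million.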